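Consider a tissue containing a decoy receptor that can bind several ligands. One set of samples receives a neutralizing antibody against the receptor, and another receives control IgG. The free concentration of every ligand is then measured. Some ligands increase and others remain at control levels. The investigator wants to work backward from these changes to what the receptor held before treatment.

Let a ligand have free concentration F and bound concentration B. If the antibody displaces a fraction d, then, neglecting turnover, the new free concentration is F + dB. Hence ΔF ≈ dB.

For two ligands, ΔF₁ / ΔF₂ ≈ (d₁ / d₂)(B₁ / B₂). Ranking pools by their increases therefore assumes equal displacement, which neither neutralizing activity nor overlapping sites ensures. As d approaches zero, ΔF vanishes however large B is.

It follows that d needs its own measurement for each ligand. Preload immobilized receptor, then incubate for about six hours with antibody or isotype, maintaining the ligand concentration and bracketing the tissue's antibody exposure. Wash and detect retained ligand. In the linear range, background-subtracted signal tracks the amount still bound, giving d ≈ 1 − (antibody signal / isotype signal).

With substantial d, an increase supports sequestration, while no increase suggests a small pool or rapid clearance. With negligible or unknown d, no increase is uninformative, so measure complexes or deplete the receptor. Selective release rests on plate evidence from a single antibody, and plate values cannot establish pool sizes in tissue.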